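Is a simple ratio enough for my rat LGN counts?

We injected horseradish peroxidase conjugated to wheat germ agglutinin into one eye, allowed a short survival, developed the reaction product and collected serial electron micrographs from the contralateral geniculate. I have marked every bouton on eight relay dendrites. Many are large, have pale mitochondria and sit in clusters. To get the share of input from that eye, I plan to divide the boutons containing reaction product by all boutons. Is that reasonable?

Yes, use that ratio. Look for product through all sections of each bouton, count each bouton once, and keep the small ones and those without mitochondria in the denominator. Then give tracer-positive boutons divided by total boutons for each branch order and dendrite type. Mention the ordinary caveat that incomplete filling would lower the figure.

You would have more to do if size and mitochondrial pallor were deciding the numerator. The dendritic terminals of interneurons, known as F2 boutons, can mimic both, and excluding them means searching for synapses onto each candidate and tracing its parent process. That concern rests on a little mouse work, and not every lab finds the same thing. If you ever move to tracer-free tissue, check it by rating the mitochondria of confirmed interneuron terminals without knowing their identity.

Your numerator, however, is set by tracer transported from the eye. A big, pale interneuron terminal without product never enters it, so those extra searches are unnecessary here. Go ahead with your counts.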